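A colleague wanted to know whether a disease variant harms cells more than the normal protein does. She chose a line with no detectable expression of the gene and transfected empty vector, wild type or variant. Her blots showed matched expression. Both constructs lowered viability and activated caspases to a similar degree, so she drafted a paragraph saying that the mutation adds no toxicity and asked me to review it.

The conclusion is premature, because the wild type is toxic too. Her line may express a paralog doing the same job. Added wild type could then push their combined activity to a harmful level and hide the variant's own toxicity.

She should measure paralogs that share the protein's function or bind it. If one is abundant, she should repeat all three transfections after either control or paralog siRNA, given a day earlier. The knockdown must leave empty-vector cells healthy, and harvest blots must confirm depletion and matched construct expression. She should divide each readout by empty vector with the same siRNA, then test the construct-by-siRNA interaction across independent experiments.

If knockdown returns wild type to baseline while the variant still kills, that supports a toxic gain of function, since an inactive protein should resemble vector. If both still kill, she should check depletion and titrate expression. Evidence for this masking is narrow, so any separation needs confirming with a second siRNA and in patient cells against corrected controls.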